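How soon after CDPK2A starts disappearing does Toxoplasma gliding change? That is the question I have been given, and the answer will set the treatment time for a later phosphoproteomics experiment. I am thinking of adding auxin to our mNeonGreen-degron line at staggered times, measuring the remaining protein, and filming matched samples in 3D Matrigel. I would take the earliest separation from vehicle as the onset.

An onset time comes from a series of auxin-versus-vehicle differences, so it exists only if the line shows a difference at some point. With this tag on CDPK2A, one line is known to start with reduced gliding and decline no further despite depletion. I could mistake a flat curve for a long delay and choose a needlessly late harvest.

The degron-HA version starts at parental gliding levels and loses about half its moving fraction with auxin. Using it means following protein loss by immunoblot instead of fluorescence, which I can accept.

Before any time course, I will confirm depletion after 3 hours of 500 µM IAA. I will then score the fraction moving, since speed misses the defect, in tagged and untagged parental parasites with both treatments over at least three biological replicates. A parental baseline, or a response greater than the parent's, makes the line usable, though a low start may understate the effect. A low, unresponsive HA line would send me to an independent perturbation.

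I will validate the HA line first, then work through shorter treatments to choose the harvest time.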